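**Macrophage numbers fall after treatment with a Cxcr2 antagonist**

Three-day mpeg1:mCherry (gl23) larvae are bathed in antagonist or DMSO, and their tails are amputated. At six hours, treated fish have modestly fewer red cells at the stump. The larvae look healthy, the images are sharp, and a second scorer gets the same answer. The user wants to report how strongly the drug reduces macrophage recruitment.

Red counts in gl23 come from macrophages plus some neutrophils that also express the transgene. Blocking neutrophils can therefore cut the total by up to roughly a quarter without affecting macrophages.

Repeat the treatment in larvae that also carry mpx:GFP (i114). In single optical sections, assign cells uniformly filled with both colors to the neutrophils, together with green-only cells. Count only the remaining red cells, including those with green inclusions, as macrophages. Estimates of the overlap are provisional, so measure it in both groups instead of subtracting a fixed share.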